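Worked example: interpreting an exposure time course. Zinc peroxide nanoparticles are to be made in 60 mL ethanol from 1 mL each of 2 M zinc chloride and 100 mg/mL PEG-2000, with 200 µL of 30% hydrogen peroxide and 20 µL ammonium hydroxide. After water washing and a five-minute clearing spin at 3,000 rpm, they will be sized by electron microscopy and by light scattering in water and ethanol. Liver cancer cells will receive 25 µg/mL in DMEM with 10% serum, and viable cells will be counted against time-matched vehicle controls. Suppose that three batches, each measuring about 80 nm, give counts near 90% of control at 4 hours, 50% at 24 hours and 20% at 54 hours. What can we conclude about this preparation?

Each count is compared with a vehicle control of the same age, so the widening deficit, from 10% to 50% to 80%, is attributable to the preparation. Agreement among three batches makes a peculiarity of one synthesis unlikely. The small difference at 4 hours could be within counting error, but the later ones are large.

The particles were sized in water and ethanol, and they might cluster in salty medium, although serum proteins often limit this. Clustering could change how quickly they settle or dissolve, which would matter if we were attributing the effect to a particular diameter. Here we are following one preparation in one medium, so any clustering is part of its behaviour and leaves the comparison with controls intact. The 80 nm figure simply describes the particles as made.

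The percentages are also relative to a growing population. If controls double roughly every 24 hours, a culture that merely stopped dividing would read about 89%, 50% and 21% at these times. The counts therefore measure the net effect on growth and survival, and a death stain would be needed to apportion it.

We can conclude that, at 25 µg/mL in serum-containing DMEM, this preparation reproducibly suppresses viable liver cancer cell numbers relative to control, with little effect at 4 hours, a reduction of about half at 24 hours and a reduction of about 80% at 54 hours.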